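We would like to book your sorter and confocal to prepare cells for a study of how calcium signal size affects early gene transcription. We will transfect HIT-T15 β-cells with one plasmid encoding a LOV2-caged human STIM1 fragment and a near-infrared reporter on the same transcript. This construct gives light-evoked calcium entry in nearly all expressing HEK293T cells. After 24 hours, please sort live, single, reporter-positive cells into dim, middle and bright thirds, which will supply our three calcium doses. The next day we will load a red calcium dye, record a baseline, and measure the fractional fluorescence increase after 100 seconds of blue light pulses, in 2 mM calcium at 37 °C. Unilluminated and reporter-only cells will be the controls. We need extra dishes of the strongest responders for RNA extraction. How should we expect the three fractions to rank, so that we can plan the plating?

Because the reporter shares a transcript with the STIM1 fragment, the sort should give you three real levels of expression, and their order should largely survive another day of plasmid dilution. The red dye can be imaged without appreciably activating LOV2, and your reporter-only cells will reveal effects of blue light itself. I am less sure that more protein will mean a larger calcium rise.

The HEK293T result shows that the construct works, but it gives no dose relationship, even in those cells. The fragment has to open the cell's own Orai channels, and once those are occupied, more fragment adds nothing. We don't know how many HIT-T15 cells have. Transient transfection generally produces a lot of protein, so even your dim third could be near that ceiling.

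Saturation alone would make the fractions similar, but LOV2 caging is also imperfect. A small share of molecules is open in the dark, and in bright cells that could admit calcium throughout the two days before imaging. Resting calcium would rise, feedback would inactivate some channels, and less response would remain for light to recruit. Your measurement then divides that smaller increase by a larger baseline. For illustration, a rise from 100 to 300 is a 200% increase, whereas reaching the same peak from 200 is only 50%. STIM1 can also inhibit the L-type channels that β-cells use, which could further reduce the response at high expression.

Your unilluminated controls would look flat after normalisation even if this were happening. Meanwhile, the supposed high dose would be the smallest light-evoked step, delivered to cells whose calcium-responsive genes had already been stimulated.

I therefore expect dim to respond most strongly, middle to be close, and bright to be weakest. I am only moderately confident about bright coming last, and dim and middle could easily swap. Plate your extra dishes from those two, then image one dish of each fraction before extracting RNA, comparing raw baselines as well as increases, and assign the doses from those measurements.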